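A spider that has spent years on a shelf in 95% ethanol can still supply thousands of coding sequences from its RNA. Dehydration probably slows the damage, and the software that rebuilds the sequences needs only pieces that overlap.

A fly brain fixed briefly in the cold is dead, yet a fluorescent sensor inside it can still show which genotype had more lactate, possibly because fixation holds the sensor's shape. In each case, what the instrument reads is tougher than the specimen that it came from.

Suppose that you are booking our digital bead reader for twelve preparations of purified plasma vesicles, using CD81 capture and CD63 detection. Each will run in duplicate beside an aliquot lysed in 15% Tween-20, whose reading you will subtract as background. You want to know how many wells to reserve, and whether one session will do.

Before counting wells, look at the subtraction. It takes for granted that breaking something silences it, although detection often carries on with whatever is left. Lysis corresponds to the years on the shelf or the fixative, and membrane pieces with both markers correspond to the readable RNA or sensor. You would subtract real signal and underestimate every preparation.

This assay goes further than either example, because the signal can grow. Tween-20 at 15% can lift it almost threefold, probably by making more pieces that bear both proteins, so your corrected values could fall below zero. Sonication alone for about 20 minutes brings it close to background. Both findings rest on little data.

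Please book two sessions. In the first, sonicate cooled, detergent-free aliquots of one preparation for 0, 5, 10, 20 and 30 minutes. With a blank, that makes twelve wells in duplicate. Using average enzymes per bead, calculate (treated − blank)/(untreated − blank), and pick the shortest time at which it flattens near zero. For the second, reserve 48 wells plus blanks and calibrators, and replace every Tween-20 control with an aliquot sonicated for that time.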